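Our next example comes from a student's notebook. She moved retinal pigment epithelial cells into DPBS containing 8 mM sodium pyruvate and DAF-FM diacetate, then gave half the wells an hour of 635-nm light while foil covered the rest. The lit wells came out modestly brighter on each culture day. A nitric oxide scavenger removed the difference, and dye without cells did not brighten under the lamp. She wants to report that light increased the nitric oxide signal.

Whenever cells leave their medium, ask what they have left to respire. A buffer without substrate can hide the red-light response, and succinate can reverse it. Here, however, both lit and covered wells had pyruvate, the default fuel for this assay, so that concern does not apply. She can go ahead with the ordinary comparison. She calculates 100 × (exposed − sham)/sham for each culture day, gives the mean with its uncertainty alongside the raw fluorescence, and reports the increase under her stated conditions.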